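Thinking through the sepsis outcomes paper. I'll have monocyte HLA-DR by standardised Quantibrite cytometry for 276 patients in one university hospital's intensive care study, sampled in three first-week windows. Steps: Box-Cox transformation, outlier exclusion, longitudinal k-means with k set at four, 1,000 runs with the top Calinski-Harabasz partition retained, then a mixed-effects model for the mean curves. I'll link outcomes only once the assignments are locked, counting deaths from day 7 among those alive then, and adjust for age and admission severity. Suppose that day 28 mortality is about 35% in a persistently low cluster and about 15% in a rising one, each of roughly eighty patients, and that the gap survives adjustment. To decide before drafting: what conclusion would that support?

The first thing to check is whether survival is built into the clusters. A patient has to live long enough to show a rise, so counting deaths from admission could make the rising group look protected automatically. Here the trajectories use only first-week samples, and deaths are counted from day 7 among patients alive then. Both groups have therefore survived the same period before the comparison begins. Locking assignments before linking outcomes also prevents the mortality results from shaping the partition.

Next comes the size of the effect. With about eighty patients each, the figures correspond to roughly 28 deaths against 12. That is a difference of 20 percentage points, with a rough 95% interval of 7 to 33, and an unadjusted risk ratio of about 2.3, with a rough interval of 1.3 to 4.3. Chance is an unlikely explanation, although the magnitude is imprecise. Forty deaths are enough for a modest model containing cluster, age and admission severity, and the gap's persistence means those two covariates, as measured, do not account for it.

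Setting k at four makes the clusters a summary of the trajectories, and they need not be four distinct biological states for this comparison to be valid. The draft should give cluster curves, numbers alive at day 7, survival curves from that day, and the adjusted estimate with its interval. As this is an observational study, the wording should be prognostic, leaving open whether raising HLA-DR would improve survival.

The supported conclusion is that, among this hospital's sepsis patients who survived to day 7, persistently low monocyte HLA-DR was associated with roughly twice the day 28 mortality of a rising trajectory, and the association remained after adjustment for age and admission severity. Failure to recover HLA-DR in the first week marks a higher-risk group.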